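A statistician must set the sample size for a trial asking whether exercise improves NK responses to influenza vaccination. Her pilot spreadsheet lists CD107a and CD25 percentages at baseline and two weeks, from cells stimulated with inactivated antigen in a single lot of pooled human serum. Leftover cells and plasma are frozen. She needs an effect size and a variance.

Write the control-subtracted response as R(cells, serum). Vaccination can alter both inputs, but the pilot measures only R(post, pool) − R(pre, pool).

The pool's influenza IgG supports CD107a and CD25 in both terms, leaving a difference near zero. Extra T cell help hardly registers in CD25, which depends on IgG and type I interferon but not measurably on IL-2. Since sample size scales with variance/effect², these endpoints would demand an enormous trial.

It follows that each input needs its own contrast and readout:

- The cellular effect is R(post, medium) − R(pre, medium), using IL-2-dependent IFN-γ at 18 hours. Measure it in 10% intact and protein G-depleted portions of one serum lot. Stratify by cytomegalovirus status, because seropositive donors show little increase.
- The antibody effect is R(pre, post-plasma) − R(pre, pre-plasma), using CD107a at six hours. Separate vaccine types, because increases can follow intramuscular but not intranasal dosing.

She should rerun the leftovers and power the trial for a worthwhile improvement in these contrasts. Laboratories report conflicting results, so she must check the plasma effect's sign and confirm that IFN-γ withstands depletion.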